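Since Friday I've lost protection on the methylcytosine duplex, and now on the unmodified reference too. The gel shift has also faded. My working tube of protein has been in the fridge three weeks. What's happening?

Your working protein has most likely lost activity in the fridge. Losing both protection and the shift, with the reference affected too, points away from methylation. These are the causes I'd consider, in order:

1. The protein has oxidized, aggregated, degraded or stuck to the tube. Thaw a fresh aliquot.

2. A shared reagent has changed, especially if you replaced one around Friday. Remake the binding buffer with fresh DTT, and check the salt, competitor DNA and any required metal.

3. The DNA has deteriorated. Suspect this if the free probe is also faint or smeared, and prepare a newly labeled, annealed batch.

One gel should separate these. Using the reference duplex, test old and freshly thawed protein in both old and new buffer, at a concentration that previously shifted most of the probe, and include a lane without protein. Whichever replacement restores the shift identifies the culprit. If neither does and the probe looks good, check the frozen stock by SDS-PAGE and try another prep, since intact protein can still be inactive.

Once binding returns, keep single-use aliquots at −80 °C in about 10% glycerol. Repeat your most recent methylcytosine comparisons too, because activity may have been slipping before Friday.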